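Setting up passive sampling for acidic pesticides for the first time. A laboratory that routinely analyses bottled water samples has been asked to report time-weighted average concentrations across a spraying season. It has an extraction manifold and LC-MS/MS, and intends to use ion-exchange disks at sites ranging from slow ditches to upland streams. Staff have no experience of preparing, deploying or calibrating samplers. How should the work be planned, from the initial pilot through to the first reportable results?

Start about six months before spraying, and adopt a published configuration, such as a Chemcatcher with a 47 mm anion-exchange disk beneath 0.2 µm PES. Reserve bare Empore anion disks for screens of one to four days, as they may start deteriorating after about a week in fast water. Confirm disk supply and arrange training with a laboratory that uses the configuration.

First establish blanks, recoveries and matrix effects using labelled standards. Follow the published conditioning and elution method, and keep conditioned disks wet. Aim for 70 to 120% recovery and precision within 20%.

Next, pilot triplicates for 14 days in a slow ditch and a fast stream, with field blanks, temperature loggers and frequent bottle or composite samples. Compare two consecutive weekly samplers with a fortnightly one, since even covered disks can get halfway to equilibrium in about six days for some herbicides. Competing anions and organic matter may also curtail uptake. Shorten deployments if the fortnightly mass falls short.

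Measure sampling rates in site water at steady, measured concentrations, removing disks at intervals over 14 days at realistic temperatures and low and high flows. If tank work is impractical, outsource it or calibrate against field composites. The average concentration is the blank-corrected mass divided by the product of sampling rate and time. This holds only while uptake is roughly linear, up to about each compound's half-time to equilibrium.

Begin back-to-back deployments before spraying, with duplicates and a field blank each round. Report concentrations with uncertainty once the field comparison supports your rates, and label other results semi-quantitative, especially from nearly stagnant ditches.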